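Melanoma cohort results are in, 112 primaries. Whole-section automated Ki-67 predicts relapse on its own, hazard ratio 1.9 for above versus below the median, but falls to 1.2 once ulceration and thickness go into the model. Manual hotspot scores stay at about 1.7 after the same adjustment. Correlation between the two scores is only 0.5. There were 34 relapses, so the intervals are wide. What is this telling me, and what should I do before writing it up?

Most likely, whole-section Ki-67 overlaps with thickness and ulceration, while hotspots capture an aggressive region that averaging dilutes. The script may also be counting lymphocytes, epidermis or melanin. With 34 relapses, though, 1.2 versus 1.7 could easily be chance.

First, review overlays for the 15 most discordant cases, blind to outcome. Check near ulcers too, since neutrophils can stain weakly and may inflate scores. If the wrong cells are counted, fix the tumour mask and rerun everything. If pale neutrophils still count, try strongly positive nuclei per mm², though this misses paler tumour cells and needs validating in melanoma. Then compute automated hotspots matching your manual field size. Better agreement points to sampling, while continued disagreement suggests detection errors or observer variation, so add a second scorer.

Refit each score continuously, adjusting only for log thickness and ulceration, and bootstrap the difference between their standardised effects. Report both with intervals, retain the median splits, and label new analyses exploratory. Claiming hotspots are superior would need an independent cohort.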